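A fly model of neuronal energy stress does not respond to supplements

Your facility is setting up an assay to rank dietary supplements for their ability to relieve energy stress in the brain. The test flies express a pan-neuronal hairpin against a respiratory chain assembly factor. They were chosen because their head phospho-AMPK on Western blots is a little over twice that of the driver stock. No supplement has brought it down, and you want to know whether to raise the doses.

Check the model before changing the doses. A neuronally driven hairpin can increase head phospho-AMPK roughly two- to threefold without silencing any fly gene. The gap you are trying to close may therefore have little to do with the assembly factor. Verifying knockdown will not settle this, and a second hairpin could produce the same rise.

1. Cross your driver to a hairpin against luciferase or GFP. Match the model's background, vector, hairpin type and landing site as closely as possible. This is the essential control, and an empty landing site cannot replace it because it produces no hairpin.
2. Drive two or three more hairpins against genes with no expected AMPK connection to gauge variation among lines. Retain driver-only and undriven flies.
3. Raise every genotype together on unsupplemented food. Run them on the same gels and measure phospho-AMPK, total AMPK and a loading control.
4. Divide the normalized non-targeting signal by the driver-only signal to estimate the general hairpin effect.
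5. Divide the model's signal by the non-targeting signal, test that contrast and give its confidence interval. If, for instance, the model stood at 2.2 times driver-only and the luciferase flies at 2.0, only 1.1-fold would remain for the gene.

If the model lies among the control hairpins, this readout does not validate it, although the gene may still matter. If it lies clearly above them, confirm the effect with a mutant, tissue-specific CRISPR or an RNAi-resistant rescue that keeps the hairpin expressed and UAS copy number equal. Then resume supplement testing, giving non-targeting flies each diet too.

Evidence for the hairpin effect is confined to adult male heads, one driver and tubulin-normalized signals, and its mechanism is unproven. Base your acceptance threshold on your own controls.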